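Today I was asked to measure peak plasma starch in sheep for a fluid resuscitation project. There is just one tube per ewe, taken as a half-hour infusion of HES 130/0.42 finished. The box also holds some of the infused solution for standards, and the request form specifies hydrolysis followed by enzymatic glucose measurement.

That half hour catches my eye. It is long enough for most of the rise in the starch's substitution to have occurred, so I can't assume these tubes resemble the standards. The enzyme overlooks substituted glucose and would understate the peaks. I'll also run o-toluidine on sample and standard hydrolysates and report those total-glucose concentrations. They may well be 15–30% higher, even this early. That expectation comes from pigs, so I'll check it in these ewes by comparing both assays on each tube.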